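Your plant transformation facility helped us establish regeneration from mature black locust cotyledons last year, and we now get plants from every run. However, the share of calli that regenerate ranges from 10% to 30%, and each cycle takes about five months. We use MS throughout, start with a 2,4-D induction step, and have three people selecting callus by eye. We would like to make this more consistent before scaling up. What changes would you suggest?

I'd standardise callus selection first, since three people choosing by eye is the likeliest source of variation and the cheapest to fix. Have everyone independently score the same 50 calli, photograph them, and follow all of them through regeneration, including the rejects. Turn the features that predict success into a picture guide, and fix the size and age at transfer.

Seed variation comes next, because each black locust seedling is a different genotype. Use one seed lot, standardise scarification and cotyledon age, and split each run among all three people. Differences between people within a run point to selection or handling, while shared swings point to material, medium or growth conditions. Keep your best regenerators as shoot cultures and test their leaves or stems as clonal explants.

To shorten the cycle, compare your current 2,4-D step with one half as long, since excess exposure can delay regeneration. Include a treatment without it, using about 1 to 2 mg/L BA and 0.1 mg/L NAA, which could save weeks if shoots form directly. Keep MS for now, trying WPM only if shoots are glassy or weak.

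Use at least five plates per treatment in three staggered runs, and judge by rooted plants per starting explant and time taken. Your protocol already works, so keep it in production until an alternative beats it repeatedly.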